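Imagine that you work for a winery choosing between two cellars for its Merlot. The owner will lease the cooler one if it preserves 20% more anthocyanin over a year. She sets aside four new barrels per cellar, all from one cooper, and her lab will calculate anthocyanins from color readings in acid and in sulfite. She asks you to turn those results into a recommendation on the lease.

Four barrels could easily miss that benefit. After a year, this subtraction leaves a small remainder whose coefficient of variation (CV) between barrels can reach 30–50%, ten times that of color intensity. Each cellar needs 2 × (2.8 × CV/20)² barrels for 80% power at 5% significance. At 40%, that's 63! Before buying them or giving up on anthocyanins, test year-old barrels by both your assay and liquid chromatography or the pH-differential assay. Those can give 3–10% in other wines, though the evidence is slim and the reason unknown. Then recalculate.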